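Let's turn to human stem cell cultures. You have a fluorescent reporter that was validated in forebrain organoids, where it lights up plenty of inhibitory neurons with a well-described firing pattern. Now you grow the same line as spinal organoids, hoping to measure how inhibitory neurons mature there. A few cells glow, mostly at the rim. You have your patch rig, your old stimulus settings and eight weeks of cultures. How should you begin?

Begin by asking what those few cells are. It is tempting to treat them as your usual neurons in smaller numbers and just loosen your ranges. But a reporter that captures one subset in one tissue can capture another elsewhere, and you might then mistake a different cell type for an immature one. Mouse physiologists meet this with G42. In neocortex it labels fast-spiking cells. In piriform cortex, where it is sparse, you get adapting cells of roughly 450 megohms, with millisecond spikes, that manage about 70 hertz.

That doesn't tell us what your organoids will do, so check. Stain for a broad inhibitory marker and compare numbers and positions. Measure resistance, and divide your desired voltage step by it to get your current step. Patch forebrain organoids alongside to test your technique. Then comes the crucial comparison: record age-matched spinal organoid neurons carrying an independent, broad inhibitory label. Turn each property into a z-score and cluster with Ward's method. If your glowing cells stand apart, follow maturation with the broader label.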